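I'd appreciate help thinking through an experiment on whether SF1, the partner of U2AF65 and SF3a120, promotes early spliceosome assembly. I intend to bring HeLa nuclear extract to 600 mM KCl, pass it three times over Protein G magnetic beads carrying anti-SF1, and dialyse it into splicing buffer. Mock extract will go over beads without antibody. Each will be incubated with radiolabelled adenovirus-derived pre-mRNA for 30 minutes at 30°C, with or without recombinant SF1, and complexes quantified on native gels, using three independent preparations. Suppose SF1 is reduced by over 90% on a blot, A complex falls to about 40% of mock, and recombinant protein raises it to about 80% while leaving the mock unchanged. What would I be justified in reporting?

Let's put the numbers side by side. We lose 60 points of A complex and recover 40, so SF1 alone repairs two-thirds of the defect. Could the beads also remove U2AF65 or SF3a120? The 600 mM KCl should weaken those associations, and if a missing partner were the main limitation, SF1 would rescue poorly. The unchanged mock argues against nonspecific stimulation. Partner loss or imperfect recombinant protein could explain the remaining 20 points.

Next we compare leftover SF1 with substrate. If we start at very roughly 100 nM, several nanomolar could remain, against labelled RNA at around a nanomolar or less. SF1 can also recycle once U2 displaces it, so the residual 40% need not be SF1-independent.

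Finally, A complex forms within minutes and can progress to B by 30 minutes. For that to mislead us, depletion would have to speed progression considerably and add-back slow it. That is unlikely, and later complexes would show it in the same lanes.

We can report that SF1 promotes A complex formation on this pre-mRNA in HeLa extract, with depletion reducing it to about 40% and recombinant protein restoring about 80%. We cannot yet say whether SF1 is essential, whether it changes rate or final yield, or which partner mediates the effect.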